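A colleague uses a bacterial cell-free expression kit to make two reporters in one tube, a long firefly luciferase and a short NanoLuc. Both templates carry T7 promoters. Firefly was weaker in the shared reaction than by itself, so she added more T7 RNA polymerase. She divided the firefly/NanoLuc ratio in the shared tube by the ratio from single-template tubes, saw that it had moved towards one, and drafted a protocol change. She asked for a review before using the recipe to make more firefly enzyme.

The usual approach is to add the component that seems scarce and watch the normalised ratio, but that ratio can improve while yield falls. If extra polymerase hurts the firefly-only tube most, the denominator shrinks and competition appears to ease without any additional enzyme being made.

Her first check should be raw firefly in the shared tube, divided by the same reading under the original recipe. Only a reproducible value above one supports the change. She should then make that comparison for the other three readings to see why the ratio moved.

Next, she should compare the original recipe, extra polymerase, extra translation components and both additions. Each needs single-template and shared reactions at constant volume and total DNA. A supplement that does nothing alone still belongs in the combined test, because supplies that were adequate may run short when transcription increases.

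Whether that happens in her kit is unknown, and the translation machinery is only a candidate partner. She should base her production estimate on replicated raw yields, using the ratio solely to describe balance.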